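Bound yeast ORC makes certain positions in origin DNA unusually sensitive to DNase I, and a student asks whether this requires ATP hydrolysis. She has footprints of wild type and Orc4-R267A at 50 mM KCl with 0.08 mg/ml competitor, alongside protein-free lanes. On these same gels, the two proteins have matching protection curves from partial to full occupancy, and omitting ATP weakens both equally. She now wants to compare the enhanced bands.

Each band sums cleavage from free and occupied DNA. If θ is the occupied fraction, U the intensity for free DNA and B the intensity for fully bound DNA, the observed intensity is I = (1 − θ)U + θB. A difference between proteins can therefore come from either θ or B.

That ambiguity matters in stringent gel shifts, where R267A loses ATP-stimulated binding and low occupancy can pass for a need for hydrolysis. Here, the proteins bind alike and respond alike to ATP, below saturation, in the very assay being interpreted. The ordinary mutant comparison is appropriate.

Subtract background and normalise each lane to bands outside the footprint. Take U from the protein-free lanes and θ from fractional protection. Rearranging gives B = U + (I − U)/θ, which reduces to B = I at full occupancy. Compare B/U between the proteins with ATP, across replicates.

Equal enhancement indicates that the hypersensitivity forms without hydrolysis under these conditions. A reproducible difference points to a change in the bound complex, since occupancy is matched.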